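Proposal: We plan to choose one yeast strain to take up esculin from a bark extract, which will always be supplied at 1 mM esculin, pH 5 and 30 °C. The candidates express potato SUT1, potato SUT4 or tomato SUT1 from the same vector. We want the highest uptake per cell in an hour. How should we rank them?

Review: Unlike proteins are to face a common test, which can make the less sensitive ones seem wholly incapable. The standard 1 mM esculin assay can leave functional SUT4 at empty-vector background, probably because too few transporters bind substrate. Laboratories differ on this, so anyone asking whether SUT4 works should check at 8 mM and pH 5, with sucrose competition.

That error matters only if a blank is read as inactivity. Your extract fixes the concentration, and a strain that takes up nothing detectable at 1 mM is a poor choice whatever it could do with more.

Use the standard assay. Shake cells in 1 mM esculin at pH 5 and 30 °C for an hour, wash twice, and rank by fluorescence per OD600 above empty vector.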